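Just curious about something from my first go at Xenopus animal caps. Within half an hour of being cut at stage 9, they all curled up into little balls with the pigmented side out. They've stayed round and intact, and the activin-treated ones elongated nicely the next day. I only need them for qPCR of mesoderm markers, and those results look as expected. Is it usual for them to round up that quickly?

Yes, that's entirely usual, and it's a sign of healthy caps. They start curling within minutes of being cut and often look like little balls by half an hour. The cut edge contracts and the exposed inner cells pull together, while the pigmented outer epithelium, whose surface is non-adhesive, ends up wrapped around them. With intact caps, good elongation in activin and the expected markers, you have no reason to change anything.

The one time the speed matters is when you add a soluble factor. Activin acts on the inner cells and crosses the outer epithelium poorly, so a sealed cap responds less well. Yours clearly got enough. To keep that consistent in bigger experiments, have the treatment dishes ready and transfer the caps as you cut them, a few at a time, so that the first ones aren't sitting closed while you finish the rest.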